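Antithrombin can stop binding to cells that still carry most of their 3-O-sulfate, the sugar modification it is used to detect. From my reading, it recognises only certain motifs, so deleting the enzyme that makes those looks like removing the lot. Any selective binder reports on its preferred form and is silent about the rest.

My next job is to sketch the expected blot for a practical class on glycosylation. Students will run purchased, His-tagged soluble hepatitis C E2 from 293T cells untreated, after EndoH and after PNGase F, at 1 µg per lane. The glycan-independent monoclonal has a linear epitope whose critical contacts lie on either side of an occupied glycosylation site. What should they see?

This monoclonal is my antithrombin, and its preferred motif is a peptide containing asparagine. PNGase F turns that residue into aspartate, so the product could resemble the leftover sulfated motifs, abundant but unseen. Students would think they had lost their sample.

I therefore shouldn't promise a stronger band from an uncovered epitope. PNGase F can remove the signal altogether when the epitope spans the site, even though the antibody needs no glycan and the asparagine isn't a listed contact. The extra charge is probably to blame, but that is untested, and antibodies may differ.

I'll draw untreated E2 near 65 kDa. EndoH leaves the asparagine in place, so I'll show that lane as visible, provisionally as a smear reaching almost to backbone size. For PNGase F, I'll put a dashed outline at 35 kDa, labelled "protein present but possibly undetected". The class will also run an anti-His blot and a Coomassie gel, which should reveal that protein, with an enzyme-only lane because PNGase F also runs near 35 kDa.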